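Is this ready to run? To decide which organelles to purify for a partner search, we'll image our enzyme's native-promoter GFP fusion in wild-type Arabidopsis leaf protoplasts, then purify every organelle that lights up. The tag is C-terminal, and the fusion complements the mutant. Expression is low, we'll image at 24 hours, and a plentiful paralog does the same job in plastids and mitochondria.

**Best answer:** People will ask whether the tag spoils the protein, but complementation is good reassurance there. I'd hesitate over cataloguing a scarce protein only in cells that contain an abundant substitute. In that company, one of its locations can stay invisible even with more sensitive imaging. Nobody knows why, and the evidence rests on one protein pair.

Your paralog occupies two organelles, so your enzyme might appear in plastids while a mitochondrial pool goes unseen. You would then never purify mitochondria, and would lose any partners there.

Make genetic background part of the experiment. Transfect the same fusion into wild type and a verified paralog knockout in parallel, and add a UBIQUITIN10-driven version in wild type. Match settings between genotypes, expose for the faint compartment, and judge overlap with a mitochondrial dye in single optical sections. If both added conditions show mitochondrial signal, put mitochondria on your purification list. Signal with the strong promoter alone is less convincing, because it could be mistargeting.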